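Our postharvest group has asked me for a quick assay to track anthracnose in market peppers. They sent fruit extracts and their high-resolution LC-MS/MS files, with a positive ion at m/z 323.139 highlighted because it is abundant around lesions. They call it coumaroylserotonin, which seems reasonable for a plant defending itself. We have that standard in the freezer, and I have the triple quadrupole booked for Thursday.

Before thawing anything, I need the acyl ion in their pepper spectrum. The same formula in beer from Fusarium culmorum-infected malt looks like coumaroylserotonin and rises with serotonin, yet gives 131.050, cinnamoyl, because one oxygen sits on the amine instead. The standard's 147.044 fragment would miss such a compound. Peppers may well contain the real thing, so I will let their spectrum decide. If it shows 147.044 and a spike coelutes, I can tune on the standard. If it shows 131.050, I will tune 323.1 → 131.05 on extract and call the identity putative.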